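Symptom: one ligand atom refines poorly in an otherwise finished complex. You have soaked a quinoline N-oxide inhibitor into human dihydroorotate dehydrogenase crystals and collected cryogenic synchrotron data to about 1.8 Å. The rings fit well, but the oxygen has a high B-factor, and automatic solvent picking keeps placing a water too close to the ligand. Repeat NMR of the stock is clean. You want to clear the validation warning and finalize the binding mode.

Possible cause: the supposed water may be the ligand's own oxygen. A quinoline N-oxide can isomerize, most probably to the 2-quinolone, which puts the oxygen on carbon about 2.6 Å from where you built it. Retesting the stock says nothing about the exposed crystal, and tightening the restraints merely enforces your assumption.

Diagnosis: strip out the ligand and all waters in the pocket, and make a simulated-annealing omit map. Use the fused rings and their substituents to make sure the pose is not simply flipped. Then trace the oxygen density to its ring atom, as everything else depends on this assignment.

Next, refine the N-oxide without the suspect water. If you see only a negative peak on oxygen, consider deoxygenation. If there is also a positive peak 1.2–1.4 Å from a carbon next to the nitrogen, consider migration. That distance is a covalent bond and is far too short for water.

To confirm, prepare restraints for each candidate, with roughly 1.30 Å for N–O and 1.24 Å for lactam C=O, and apply one refinement protocol to both. Prefer the model with a flatter local difference map, an oxygen B-factor close to those of the ring, and sensible partners for its donors and acceptors. Do not choose by R-free, and do not build a mixture unless both positions show density.

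Origin: X-rays are the suspected trigger, but support is slight and no rate is known. If completeness allows, map the first and last parts of the sweep separately. Increasing conversion implicates dose, whereas identical maps settle nothing. Chromatography of unirradiated crystals can reveal earlier conversion that intact mass would miss.

Resolution: deposit the species you observe with the matching chemical definition, and name both it and the starting inhibitor. Leave a migrated oxygen's contacts out of any explanation of potency. Keep the N-oxide when density places oxygen on nitrogen, or when the map is indecisive, in which case state the uncertainty.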